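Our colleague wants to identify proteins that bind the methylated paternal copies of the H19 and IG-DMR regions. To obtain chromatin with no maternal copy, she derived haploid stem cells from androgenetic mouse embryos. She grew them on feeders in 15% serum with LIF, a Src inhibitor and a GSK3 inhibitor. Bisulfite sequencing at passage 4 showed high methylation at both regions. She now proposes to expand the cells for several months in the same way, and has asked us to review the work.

The passage 4 result does not describe the cells she will harvest. In serum, these inhibitors give convincing early passages, but methylation at both regions erodes later. Her pull-downs could then collect proteins from unmethylated DNA. She should derive lines that see serum only briefly, as follows.

First, she should put 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin in both of the media below, and use fibroblast feeders at all times. Next, she should remove the zonae and plate the blastocysts in DMEM containing 15% fetal bovine serum, with the usual nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol. She cannot skip this, as outgrowths that never see serum do not survive passaging.

The decisive change comes one or two passages later. She should transfer the cells to equal parts DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX, keeping the inhibitors and LIF, and never add serum again. Regular sorting will keep the cultures haploid.

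She should then bisulfite-sequence both regions early and again at harvest. Genome-wide methylation is no substitute. Imprint-depleted cells from 2i, for example, regain bulk methylation in this medium without regaining imprints, so she should replace any depleted line. If she tags a protein or picks single cells, each clone needs retesting, because a good line contains some poorly methylated cells. She should keep clones that are high at both regions, even at late passage. If she ever tests them by making pups, caesarean delivery will reveal growth-retarded ones that natural birth would hide.

This advice rests on a few lines grown to about passage 60. Serum is the probable culprit, although other ingredients change with it. Long-term culture without feeders is untested, so she should keep them during scale-up. If she adds Rasgrf1 as a target, she must assay it separately, since it can be lost.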